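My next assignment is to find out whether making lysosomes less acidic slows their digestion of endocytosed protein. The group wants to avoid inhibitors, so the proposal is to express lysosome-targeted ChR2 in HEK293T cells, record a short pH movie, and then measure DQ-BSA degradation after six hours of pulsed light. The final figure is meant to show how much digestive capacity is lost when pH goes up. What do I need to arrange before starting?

The whole figure depends on which way the light moves pH, and ChR2 moves it the wrong way. With V-ATPase active in these cells, it acidifies lysosomes within minutes despite conducting protons. Bafilomycin abolishes that response. Six hours of ChR2 stimulation also increases DQ-BSA degradation, so I could wrongly conclude that losing acidity helps digestion.

I need lysosomal NpHR3.0 instead. First I will coexpress the mCherry-tagged pump with lysosomal pHluorin, stimulate at 594 nm and image at 488 nm for three minutes. Brightening relative to identically lit tag-only cells will confirm a rise.

Then I will give fresh NpHR3.0 and tag-only dishes six hours of 589 nm light, in 80 ms pulses at 5 Hz and 2.15 mW/cm², which the cells survive. I expect less DQ-BSA degradation with the pump.

Whether pH stays raised for hours is unsettled, and the opsin also changes lysosomal voltage and calcium. I will therefore report the loss of digestion as an effect of NpHR3.0 activation, with the early pH trace beside it.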